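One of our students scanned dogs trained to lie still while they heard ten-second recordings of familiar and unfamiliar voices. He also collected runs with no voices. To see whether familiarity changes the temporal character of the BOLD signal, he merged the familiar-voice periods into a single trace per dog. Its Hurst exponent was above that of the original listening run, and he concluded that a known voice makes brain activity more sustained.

Brief stimulus-locked BOLD excerpts, once merged, typically yield a larger exponent than their source run, approaching that of similarly divided rest. His increase therefore cannot be credited to familiarity. He should make equally long traces from familiar periods, unfamiliar periods and shuffled ten-second portions of the voice-free runs. He should then fit their detrended fluctuation slopes over one straight range of small windows and compare them area by area, where genuine differences can survive. The shift is not established in dogs, so he should check whether unfamiliar voices show it too.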